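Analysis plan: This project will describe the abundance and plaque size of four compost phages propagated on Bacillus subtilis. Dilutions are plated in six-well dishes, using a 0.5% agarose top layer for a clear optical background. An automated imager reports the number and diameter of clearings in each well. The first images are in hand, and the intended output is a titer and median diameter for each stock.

Reporting these images directly could understate both quantities. Overlays of 0.5–0.75% can depress titers severalfold, and merely diluting the agarose may not suffice: at matched low percentages, it can yield fewer plaques than agar, at half the diameter or less. We will therefore begin with 0.3% bacteriological agar, bracketed by 0.2% and 0.5%, holding host density, volume and incubation constant. Titers will be accepted only where further softening no longer raises the count. Because this starting recipe has narrow support and thin layers may behave differently, we will verify each phage in these wells.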